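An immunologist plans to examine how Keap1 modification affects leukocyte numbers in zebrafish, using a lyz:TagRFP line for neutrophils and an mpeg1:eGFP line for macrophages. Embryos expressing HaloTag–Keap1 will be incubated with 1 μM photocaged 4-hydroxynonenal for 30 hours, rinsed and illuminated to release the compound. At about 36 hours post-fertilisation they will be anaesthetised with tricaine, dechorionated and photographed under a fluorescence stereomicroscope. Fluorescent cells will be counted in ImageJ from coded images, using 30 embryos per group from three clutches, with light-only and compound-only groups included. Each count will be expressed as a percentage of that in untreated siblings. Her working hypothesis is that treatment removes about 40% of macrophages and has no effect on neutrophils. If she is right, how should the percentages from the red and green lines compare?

Let's set each line's untreated siblings at 100%. Losing 40% of macrophages takes green to about 60%, while red stays at 100% if it labels only neutrophils.

At 36 hours, though, the myeloid lineages are young, and lyz can label some early macrophages. If we call the share of red cells that are susceptible macrophages f, red becomes 100 minus 40f percent. An overlap of one in ten gives us 96%, and one in four gives 90%. For the lines to look similarly depleted, most red cells would have to be macrophages. That is unlikely, because lyz predominantly marks neutrophils by this stage and mpeg1 predominantly marks macrophages. Likewise, if a tenth of green cells were spared neutrophils, green would only move to 64%. Overlap could soften our contrast, but should not erase it.

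If she is right, we expect green at about 60% of untreated and red near 100%, perhaps slightly below, with the light-only and compound-only groups near 100% in both lines. A small red dip would not refute her hypothesis. A fall approaching the green one would count against it, and crossing the lines to count red-only cells would then show whether neutrophils were being lost.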